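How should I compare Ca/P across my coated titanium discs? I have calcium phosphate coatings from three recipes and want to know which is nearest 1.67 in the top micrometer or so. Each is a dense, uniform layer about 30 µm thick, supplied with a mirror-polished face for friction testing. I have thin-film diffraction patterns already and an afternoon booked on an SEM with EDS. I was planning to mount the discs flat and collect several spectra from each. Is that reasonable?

Most people would start with face-on spectra, and for your discs that is the right choice.

That measurement becomes unreliable on rough or thin, layered coatings, such as many as-anodized ones. There it can read up to about 0.5 higher than a cross-section and change the ranking, which is the reason for scanning polished sections and averaging their outermost 2 µm. Your coatings, however, are polished, dense and uniform through 30 µm. At 12 kV the beam samples roughly 1–1.5 µm of dense apatite, so it sees flat, homogeneous material at just the depth you want. You have no need to cut them.

1. Mount the clean discs level and provide a conducting path to the stub. If they charge, give all of them the same thin carbon coat.
2. Set 12 kV and the detector's recommended working distance. Hold the beam current and counting time constant across recipes.
3. Collect spectra from several well-separated areas per disc, using replicate discs if you have them. Scanning an area is gentler on calcium phosphates than parking the beam.
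4. Quantify every spectrum with the same settings, and divide calcium atomic percent by phosphorus atomic percent. Make sure the export is not in weight percent, because 1.67 is an atomic ratio.
5. Average the areas within each disc, then report the mean and spread for each recipe.
6. Rank the recipes by distance from 1.67, treating differences comparable to the scatter as unresolved.

Finally, read the ranking alongside your diffraction patterns, because composition alone does not identify a phase. Tricalcium phosphate gives 1.5, carbonated apatite can exceed 1.67, and a mixture can hit the target by coincidence. Infrared spectroscopy will show whether carbonate is present. If you later become interested in the outermost nanometers, you will need X-ray photoelectron spectroscopy, but your planned session suits the question you have now.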